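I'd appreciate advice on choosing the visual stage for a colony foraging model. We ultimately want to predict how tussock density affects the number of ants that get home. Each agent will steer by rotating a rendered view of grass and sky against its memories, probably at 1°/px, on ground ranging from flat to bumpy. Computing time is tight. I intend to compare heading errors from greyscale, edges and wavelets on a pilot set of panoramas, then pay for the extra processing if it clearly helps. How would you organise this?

Before paying for features, give the cheap option a fair chance. For flat, unobstructed views of simulated tussocks, unmodified greyscale comes about last. Set its sky to zero and, at your 1°/px, it performs as well as Canny edges and better than wavelets. Your pilot as planned could commit the whole colony model to processing it doesn't need.

First, have the renderer label the sky, and inspect those labels on a few images. Create a sky-zeroed copy of every memory and every current view. Carry both raw and zeroed pixels through the pilot and into your report.

Second, sample views at increasing distances to the side of the remembered routes, across your tussock densities. Find each view's best-matching rotation. For each encoding, record the distance at which one location in ten has a heading error greater than 22.5°.

Third, since your resolution isn't settled, do this at 0.5, 1, 2 and 4°/px. If you can afford 0.5°/px, use first-level vertical Haar detail magnitudes as the wavelet candidate, as they lead pixels and edges there under most conditions. For coarse, level, open views, use horizontal details.

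Fourth, add pitch and roll at 5° and 10°, and then an obstruction. Bumpy ground and dense grass make these important for you. Adjusted pixels usually come first under roll, but wavelets pass them under strong pitch. Obstruction hurts them badly, and Canny tolerates it best at 1 to 4°/px, though coarse Canny breaks down with even slight pitch. Your predicted effect of density could therefore depend on the encoding you pick.

Finally, identify the conditions your agents will meet most often, and compare each candidate with the better pixel version within each condition and resolution. If edges or wavelets win there by enough to justify their running time, build them in. Otherwise, run the colony on the better pixel version.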